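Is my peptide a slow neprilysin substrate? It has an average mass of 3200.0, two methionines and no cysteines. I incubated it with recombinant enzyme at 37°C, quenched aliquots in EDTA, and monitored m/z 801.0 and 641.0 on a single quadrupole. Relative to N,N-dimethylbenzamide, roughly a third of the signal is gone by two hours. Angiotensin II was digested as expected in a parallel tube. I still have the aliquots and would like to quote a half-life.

The natural first move is to subtract a no-enzyme blank and fit an exponential. That can produce a half-life for a peptide that was never cut, because methionine oxidation alone can remove a third or more of your signal. The blank may not oxidize to the same extent as a tube containing the enzyme preparation. The reason is not established, so check the reaction aliquots themselves.

Scan the first and last from m/z 300 to 1200 for fragments and oxidized peptide. Then reinject the series, monitoring every full-length form found. One added oxygen gives 805.0 and 644.2 for your 4+ and 5+ ions, and two give 809.0 and 647.4. Look for these ahead of the parent peak.

Add their areas to the unmodified areas, divide by the dimethylbenzamide area, and set time zero to 100%. If this total drifts as oxidation increases, calibrate the responses with an oxidized standard.

Fit a half-life only if the total declines and fragments build up. Given your working angiotensin II control, a constant total without fragments supports resistance. List the percentage oxidized separately.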